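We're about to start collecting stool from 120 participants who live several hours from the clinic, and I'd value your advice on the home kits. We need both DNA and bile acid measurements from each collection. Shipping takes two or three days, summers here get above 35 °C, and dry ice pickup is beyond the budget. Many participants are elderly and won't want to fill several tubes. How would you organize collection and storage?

I'd use one leakproof tube prefilled with 95% ethanol, mailed at ambient temperature and split in the lab. Ethanol stops the microbial activity that would alter bile acids in transit and preserves DNA well for community profiling. Aim for about 1 g of stool in 5 to 10 mL, with a few mixing beads.

Give participants a toilet collection hat, gloves, a fixed-volume scoop, an easy-grip tube and large-print picture instructions. Ask them to add one scoop, shake well, and note the time and Bristol type. Have them mail it Monday or Tuesday in a prepaid insulated box, avoiding hot outdoor mailboxes. Ethanol is flammable, so confirm volume limits and packaging with your carrier before ordering.

Weigh tubes before dispatch and on return to estimate stool mass and flag leaks. Homogenize and aliquot the whole slurry, since much of the bile acid will be in the ethanol, then store at −80 °C. Pellet one aliquot and remove the ethanol before bead beating for DNA, extract another with deuterated standards for bile acids, and dry a third to normalize to dry weight.

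Before enrolling, split stool from six to ten volunteers and compare immediate freezing against three and five days in the kit at 40 °C. Check DNA yield, community profiles and bile acids, especially the conjugated fraction, which shows residual hydrolase activity. Have a few elderly volunteers try the kit too, and put temperature loggers in some summer shipments.

If the budget allows two tubes, OMNIgene GUT plus OMNImet GUT from the same stool is a good ready-made alternative, though it asks more of participants. If your carrier refuses ethanol, pilot OMNIgene GUT alone for both assays, checking with your LC-MS lab for buffer interference. Dried stool cards are the cheapest fallback, but are weaker for absolute concentrations. Whichever you choose, use it for everyone all year, so that preservation method isn't confounded with season.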